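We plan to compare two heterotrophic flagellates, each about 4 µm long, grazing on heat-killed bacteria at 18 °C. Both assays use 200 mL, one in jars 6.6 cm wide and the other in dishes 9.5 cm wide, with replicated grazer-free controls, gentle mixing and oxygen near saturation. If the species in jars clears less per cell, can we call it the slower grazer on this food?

Your species are paired with different containers, which matters wherever the shape of a space changes how its occupants feed. With water fleas I would object. At equal volume, greater depth relative to diameter lowers their clearance, probably because they spend longer climbing against gravity and rest more, so the jars would handicap one species.

That explanation needs a body that sinks appreciably when it stops swimming. A 4 µm cell lives at a Reynolds number far below one and barely sinks, so the cladoceran shape effect is unlikely to apply. Keep your vessels, calculate control-corrected clearance as usual, and read a clear difference as slower grazing under these conditions.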